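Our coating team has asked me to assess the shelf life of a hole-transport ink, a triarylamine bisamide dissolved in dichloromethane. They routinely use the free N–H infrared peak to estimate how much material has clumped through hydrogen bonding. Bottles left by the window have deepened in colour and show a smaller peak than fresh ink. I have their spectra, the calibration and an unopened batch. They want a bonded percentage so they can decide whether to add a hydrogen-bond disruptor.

Above all, I must report the window samples as having at most the calculated bonding. Daylight can oxidise a triarylamine in chlorinated solvent, and the resulting radical cations deplete the free N–H peak too. They also seem to draw neutral molecules into mixed-valence association, so slight oxidation can produce a spectral change several times larger. Deducting the radical percentage would still leave me overstating the case for an additive.

The old bottles have uncertain histories, so I will split the unopened batch, measure it just before exposure, and keep half dark for the same time at the same temperatures. That will reveal assembly caused by storage alone.

At successive exposure times I will evaluate α = 1 − A/(cℓε), where A is free N–H area, c is total bisamide concentration, ℓ is path length and ε is the integrated molar absorptivity of neutral, fully dissociated bisamide.

Next I will look for two signatures. Growth near 3290 and 1655 cm⁻¹ suggests conventional stacks. A very wide band near 3200 cm⁻¹ with a narrow partner near 1566 cm⁻¹ suggests oxidation and stays out of my bonding tally. Evidence for these positions is thin and comes from other compounds, so neither they nor the size of the effect may transfer exactly.

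To check our ink, I will compare normalised curves for the narrow band, absorption around 820 nm and radical content by TEMPO-calibrated EPR. If free N–H disappears on the same schedule, oxidation could be responsible.

The team will get an estimated starting value, maximum values for final bonding and its rise, and the radical percentage. I will blame light-induced hydrogen bonding only if both stack bands exceed the dark half and prompt small-angle scattering supports assembly. Waiting would let the radicals decay. Meanwhile, I will suggest opaque bottles.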